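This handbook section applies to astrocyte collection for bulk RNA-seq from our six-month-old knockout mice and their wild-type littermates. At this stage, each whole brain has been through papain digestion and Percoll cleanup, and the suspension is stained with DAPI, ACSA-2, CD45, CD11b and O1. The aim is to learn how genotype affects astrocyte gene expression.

ACSA-2-intermediate events carry neuronal and endothelial RNA through standard gates, even though adult neurons survive dissociation poorly.

1. Select live singlets lacking CD45, CD11b and O1 to remove immune cells and oligodendrocytes.
2. View high and intermediate ACSA-2 events on forward versus side scatter, because their distinct profiles guide the boundary.
3. Collect only high events in both genotypes to keep both contaminants very low, accepting that dim astrocytes may be lost.
4. Verify Snap25 and Pecam1 depletion against unsorted suspension by qPCR, because evidence for this gate is limited.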